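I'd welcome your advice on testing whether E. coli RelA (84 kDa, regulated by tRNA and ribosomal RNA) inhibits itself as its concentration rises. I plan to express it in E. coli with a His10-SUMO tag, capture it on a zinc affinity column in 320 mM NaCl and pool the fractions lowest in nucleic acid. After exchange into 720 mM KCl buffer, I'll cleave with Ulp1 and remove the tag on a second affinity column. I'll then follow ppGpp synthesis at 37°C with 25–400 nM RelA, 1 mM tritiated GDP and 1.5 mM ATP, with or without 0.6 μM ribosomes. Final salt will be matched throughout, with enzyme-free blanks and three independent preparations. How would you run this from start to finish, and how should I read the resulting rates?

Let's start with what tag purification assumes: a soluble protein that lets go of its cellular partners. RelA binds RNA, so we should ask whether it does let go. Any passenger RNA would rise with enzyme concentration and could bend our curve, and the second column wouldn't reliably remove it.

How much would matter? One tRNA per RelA is roughly 23% RNA by mass, which would be obvious in the spectrum. Washing in 320 mM NaCl weakens electrostatic binding, and we then select the cleanest fractions. A final A260/A280 below about 0.8 means roughly 2% RNA or less, or at most about 30 nM tRNA equivalents at our highest RelA concentration. Strong activation requires deacylated tRNA on a ribosome, and vacant ribosomes plus such traces should provide little of it. Substantial interference is therefore unlikely, and easy to screen for.

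We should also consider ribosome supply. At 400 nM RelA, 0.6 μM ribosomes is only a modest excess, so a small decline in turnover could reflect lower occupancy. Doubling the ribosomes at that point would settle it.

So we can run this as planned. We express at low temperature, capture, wash thoroughly, pool, exchange, cleave and collect the second column's flow-through, keeping salt high for solubility. We check the gel and spectrum, measure concentration and freeze aliquots. We then prewarm salt-matched reactions, ideally with about 100 μM ppGpp to even out product activation, and start with ATP. We quench timed samples in formic acid, separate nucleotides on PEI-cellulose and count, fitting blank-corrected linear rates below roughly 15% conversion. Finally, we plot rate per RelA against concentration. A flat or rising curve means no evident self-inhibition over 25–400 nM. A reproducible fall, with the enzyme still soluble and ribosomes not limiting, supports self-inhibition, though it doesn't by itself prove dimerisation.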